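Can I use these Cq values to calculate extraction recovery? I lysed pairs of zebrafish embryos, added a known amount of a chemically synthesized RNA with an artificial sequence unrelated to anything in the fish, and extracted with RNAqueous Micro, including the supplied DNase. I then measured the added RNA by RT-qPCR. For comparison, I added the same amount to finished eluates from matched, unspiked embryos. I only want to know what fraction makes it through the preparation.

Yes, the ordinary calculation applies. With matched elution and assay volumes and efficiency near 100%, recovery is approximately 2^(Cq added after extraction − Cq added before extraction). A one-cycle delay in the extracted spike means that you recovered about half. Average over independent preparations and include your usual blanks.

You may see warnings about this kit with tiny samples. They concern genomic DNA that survives the bundled DNase, and sometimes a second digest too. It inflates expression estimates when the primers can also amplify a chromosomal copy of the target. People in that position should consider RNeasy Plus Micro with its gDNA Eliminator column, and check their RNA by no-RT qPCR against both an ordinary gene and a more sensitive multicopy repeat.

Your target has no chromosomal copy. Because it was made chemically, it brings no transcription template with it either. Any remaining fish DNA therefore offers no target for your assay. You have no reason to change kits or add a digest, so go ahead and report the recovery.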